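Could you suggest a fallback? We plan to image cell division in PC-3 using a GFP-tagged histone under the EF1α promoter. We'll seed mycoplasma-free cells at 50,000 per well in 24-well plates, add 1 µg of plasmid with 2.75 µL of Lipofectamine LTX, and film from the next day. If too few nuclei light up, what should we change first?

Most people would ask about mycoplasma, but your cells are clear of it. I'd look instead at your reliance on one hefty dose, with nothing gentler for comparison. Feeding a process harder can also feed something that shuts it down. Biochemists meet this with a cellulose-cutting copper enzyme: when they replace dead enzyme, topping up its reducing agent as well can lower the yield, probably because the extra makes peroxide that attacks the replacement.

Your equivalent of that top-up is the plasmid. PC-3 takes up DNA readily, and a large load probably trips innate sensors that hold back expression. You could therefore lose labelled nuclei through oversupply while believing that delivery was poor.

Change the DNA first, and go a long way down. With a plain GFP reporter, 0.1 µg gives about seven positive PC-3 cells in ten, against about four at your dose. That evidence is narrow, so check your histone fusion at 1, 0.5, 0.25, 0.1 and 0.05 µg, three wells each. Keep all 2.75 µL of lipid, however odd the ratio looks, and don't pad with empty vector, which might undo the benefit. At 24 and 48 hours, count live and labelled cells, then pick the least DNA that gives the top fraction with nuclei bright enough to film.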